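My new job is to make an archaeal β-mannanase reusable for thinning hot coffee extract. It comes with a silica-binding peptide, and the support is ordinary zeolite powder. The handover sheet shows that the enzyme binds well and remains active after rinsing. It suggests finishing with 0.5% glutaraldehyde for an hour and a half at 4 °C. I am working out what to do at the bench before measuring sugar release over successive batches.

What will actually hold this enzyme once the peptide lets go? Ordinary zeolite has no amines, so glutaraldehyde can only tie mannanase molecules to each other. I need enough ties for a continuous web, and a thin protein coat in cold, slightly acidic buffer probably reacts slowly. The suggested 0.5% looks cautious, yet it could cost me something like half the bound activity through leaching. My default will be 10%.

First, I will bind about 20 µg of mannanase per 5 mg of powder and rinse with 50 mM phosphate at pH 6. Some particles will stay uncrosslinked as my control.

Each pellet for treatment then gets 100 µL of reagent at a final glutaraldehyde content of 10%. From 25% stock, that is 100 × 10 ÷ 25 = 40 µL, topped up with 60 µL of buffer. After 1.5 hours rotating at 4 °C, I will wash three times, using 500 µL each time.

Those washes tell me nothing about permanence, because the peptide alone survives them. I will therefore put a sample through three five-minute soaks in 1 M betaine, pH 6, at room temperature. The control should shed its enzyme.

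Next I will assay what I started with, what came off and what remains. If activity comes off, I need more crosslinking. If the sum drops, I should suspect damage or poor diffusion instead.

Diffusion deserves attention because strong treatment clumps the powder and coffee mannans are bulky. Also, 10% rests on little evidence and may not be best for this enzyme. If supplies allow, I will try 0.5%, 3%, 6% and 10%, and adopt the weakest that prevents release and keeps good activity.

Finally, I will run repeated hot batches of real extract. The control goes through these too, since untreated particles can stay ahead for several cycles.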